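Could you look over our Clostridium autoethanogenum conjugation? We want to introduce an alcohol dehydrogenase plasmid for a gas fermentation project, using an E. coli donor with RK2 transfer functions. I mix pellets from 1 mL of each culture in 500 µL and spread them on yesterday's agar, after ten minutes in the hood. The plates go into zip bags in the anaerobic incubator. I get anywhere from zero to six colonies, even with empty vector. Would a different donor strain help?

I would first make the mating much drier and increase the cell numbers. Dry agar probably draws off liquid and holds donor against recipient. Ten minutes in the hood dries only the surface, and your bags preserve the remaining water. The evidence is limited and comes from the close relative C. ljungdahlii, so the plan includes a check in your strain.

1. Pour rich, antibiotic-free 1.5% agar. Keep the plates unsealed and inverted at 37 °C for one to two days, or age them two weeks. Make them anaerobic before use.
2. For each mating, harvest about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. These are working amounts, but scale matters when perhaps a few recipients per million acquire the plasmid. Your donor needs no helper.
3. Wash the donor in anaerobic medium and resuspend it in about 100 µL. Loosen the recipient pellet in its residual liquid and combine them, staying as close to 100 µL as you can.
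4. Spread the mixture and incubate anaerobically at 37 °C for 12–20 hours. Leave off the bags and let it dry completely.
5. Scrape the cells into 2–3 mL of medium. Embed them at about 37 °C in medium containing 1.5% low-melting agarose, your plasmid selection and your usual donor counterselection, since new transconjugants may grow poorly on surfaces. Look for colonies after three to seven days.
6. Purify candidates away from the donor, recover the plasmid into E. coli and check it by digestion.
7. To tune the procedure, divide one mixture between fresh and dried plates at 100 µL and 500 µL, with equal cell numbers, in triplicate. Adopt the treatment giving the most transconjugants per recipient.

If yields remain poor, try another replicon, such as pCB102. Consider the donor after that, since its Dam and Dcm methylation matters in some clostridia but little in C. ljungdahlii.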